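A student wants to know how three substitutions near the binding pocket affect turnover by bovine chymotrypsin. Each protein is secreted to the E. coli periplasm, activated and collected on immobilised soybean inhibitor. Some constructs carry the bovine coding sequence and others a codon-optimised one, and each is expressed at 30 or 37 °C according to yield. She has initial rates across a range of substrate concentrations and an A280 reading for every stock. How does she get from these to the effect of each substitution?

Begin with what is measured. A280 gives total enzyme, E. If a fraction f is active and the remainder is dead, Vmax = kcat × f × E. Dividing by E gives f × kcat, so

apparent variant/parent ratio = true ratio × f(variant)/f(parent).

Codons and temperature can influence folding, and hence f. The resin does not force f to one, because a molecule may bind inhibitor yet catalyse poorly. Identical proteins can thus differ severalfold in apparent kcat. Her present values must be reported as apparent, with mutation and expression conditions confounded. The remedy follows from the last factor in the equation, and the first three steps matter most.

1. Remove the gene's contribution by rebuilding every variant in one coding sequence, altering only the mutated codons.
2. Purify the parent from both temperatures and pick the higher specific activity, which tracks f as yield does not.
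3. Hold that temperature, host, induction and purification constant, growing larger cultures of poor producers.
4. Since f can vary between batches, compare effects with the spread of independent preparations. Fitting errors cannot reveal f.
5. Since a mutation can itself alter f, titrate active sites where possible. Report kcat = Vmax/[active sites] and f = [active sites]/E.
6. If rates decline at high substrate, fit v = Vmax/(1 + Km/[S] + [S]/Ki). When Km nears Ki or the highest concentration tested, lean on kcat/Km, remembering that it also depends on f.
7. Remake the parent and any important variant together under a second condition, and confirm that their ratio holds.

This model is a simplification. The evidence is limited to one enzyme, and misfolding is inferred. Dead protein alone would leave Km unchanged, so accompanying Km shifts may partly reflect fitting uncertainty. She should therefore match conditions experimentally, without borrowing correction factors or assuming that one combination is always best.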